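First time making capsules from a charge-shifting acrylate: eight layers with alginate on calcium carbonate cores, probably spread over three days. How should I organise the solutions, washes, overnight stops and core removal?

I'd fit all eight layers into one day if you can. Charge-shifting acrylates such as PDMAEA lose positive charge by hydrolysis over hours to days in water, both in solution and on the particles, so three days would leave the inner layers considerably aged. At 30 to 40 minutes per layer, one day is realistic.

Prepare the buffer, alginate and dried cores beforehand. Use each polymer at 1 to 2 mg/mL in 10 mM HEPES with 0.15 M NaCl at about pH 7. Acid attacks the cores, and phosphate converts them to calcium phosphate. Dissolved PDMAEA hydrolyses fastest during its first day, so keep the polycation as dry, preweighed portions, dissolving one just before each layer and holding it on ice.

Start with the polycation, using roughly 1% w/v cores. Mix gently for 10 minutes, spin at about 300 to 500 g for a minute or two, and wash three times. Resuspend fully before adding the next polymer to avoid clumps. Rinse the cores well initially, since free calcium gels alginate, and check for zeta potential reversal as you go.

If you must stop overnight, finish on alginate, wash, and store at 4 °C. Cold slows hydrolysis without stopping it, and wet vaterite can recrystallise, so inspect the cores next morning and keep the schedule identical between batches.

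Remove the cores straight after the last layer with 0.1 to 0.2 M EDTA at pH 7, using two or three treatments of about 10 minutes, then wash three times. Hollow capsules need longer, gentle spins. Try a small portion first, checking that the cores no longer appear bright between crossed polarisers. If the shells collapse or break, try more dilute EDTA, then extra layers. Use the capsules that day, and time release from the start of assembly as well as core removal.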